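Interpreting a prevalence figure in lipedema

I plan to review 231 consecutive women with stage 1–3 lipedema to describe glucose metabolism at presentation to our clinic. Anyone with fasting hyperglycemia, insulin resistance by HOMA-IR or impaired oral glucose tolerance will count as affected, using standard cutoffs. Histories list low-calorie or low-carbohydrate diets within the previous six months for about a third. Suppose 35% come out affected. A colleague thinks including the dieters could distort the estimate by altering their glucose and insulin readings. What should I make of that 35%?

The figure represents about 81 of 231 women, with a 95% interval of roughly 29–41%. Any proposed distortion should be weighed against that uncertainty and against the aim of describing women at presentation.

Dieting does affect these tests. Calorie restriction tends to lower fasting insulin and glucose, while carbohydrate restriction just before a glucose load can temporarily worsen tolerance. These effects oppose each other, and the latter fades within days to a couple of weeks of normal eating. A diet at some point in six months need not be current. Even a net change of ten percentage points among dieters would move the overall figure by only about three points. Moving it by ten would require a change of about thirty points in that subgroup, which is unlikely.

More fundamentally, women who have dieted are part of the population presenting to this clinic. An improvement from weight loss is part of their actual metabolic state. Excluding them would answer a different question and could introduce selection, since heavier or more metabolically affected women may be likelier to diet.

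Sample handling also deserves a look. Blood cells consume glucose in tubes awaiting separation, and hemolysis releases an enzyme that degrades insulin. Both would lower the count, but routine prompt processing and rejection of hemolyzed samples limit them, and nothing here suggests a systematic lapse.

The 35% therefore stands as the prevalence of disturbed glucose metabolism, by the stated composite definition, among women with lipedema presenting to this clinic. The dieters should stay in. Report the interval, the cutoffs and each component, with a breakdown by diet history to address the colleague's question. The figure does not show that lipedema causes or protects against these abnormalities, which would need a comparison group of similar age and adiposity.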